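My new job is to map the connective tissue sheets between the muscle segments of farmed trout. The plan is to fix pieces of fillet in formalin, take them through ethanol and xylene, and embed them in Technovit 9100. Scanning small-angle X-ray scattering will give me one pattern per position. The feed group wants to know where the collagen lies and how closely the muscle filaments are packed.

Most people would start by marking every pixel with collagen D-period peaks, trusting so tough a protein to survive. But in bovine muscle this resin removes those peaks, while the myofibril peaks persist, broadened, at about 1.4 times native q. That rests on little material, so I need to check trout myself.

I'll take three pieces from one fish, each with a visible connective sheet. One stays unprocessed, one stops after xylene, and one gets fully embedded. I'll scan them over a wide q range at our intended thickness and exposure, then compare summed meridional and equatorial profiles to see where peaks vanish or move.

For embedded muscle, I'll first try two Gaussians starting at 1.4 times the unprocessed positions, and confirm a fitted position ratio near √3. A blank collagen map would not mean the fish lacks collagen.

Since the feed group needs realistic packing, I'll measure unembedded pieces kept in refrigerated formalin, sealed against drying. The batch stays out of resin unless the test piece shows the peaks we need with acceptable shifts.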